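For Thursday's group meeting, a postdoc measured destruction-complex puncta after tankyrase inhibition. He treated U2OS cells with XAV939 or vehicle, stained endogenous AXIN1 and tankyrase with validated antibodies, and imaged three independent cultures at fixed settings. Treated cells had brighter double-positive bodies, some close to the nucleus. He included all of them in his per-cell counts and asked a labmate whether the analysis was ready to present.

A hasty correction that discarded the perinuclear bodies would undercount the puncta and could understate the drug response. Lying near the nucleus does not make an object an artifact.

The temptation comes from HEK293 cells and their derivatives. Their resident adenoviral protein, E1B-55k, can draw endogenous AXIN1, APC, DVL2 and tankyrase into what is usually a single 1–4 µm body, and tankyrase inhibitors brighten it. Findings are mixed across laboratories, so anyone using those lines should check by staining E1B-55k, scoring the associated bodies separately, and confirming with knockdown and an unrelated line.

This experiment used U2OS, an osteosarcoma line that was not transformed with adenovirus and has no E1B-55k. There is nothing for that stain to detect or that knockdown to remove, and the postdoc was right to include every body.

He should keep the same segmentation settings for both treatments, plot number, size and intensity per cell, and use the independent cultures as his replicates. He can present the result as a change in AXIN1/tankyrase puncta, bearing in mind that staining does not measure β-catenin degradation.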